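A monocytic suppressor cell from a mouse tumor often passes less than 100 pA of proton current. Even slight electrical leak distorts the voltage at which so small a current reverses. Acceptance standards devised for large, robust cells would therefore probably reject many authentic recordings.

Gene function catalogs have a comparable difficulty. "Epidermis development" has been marked as absent from plants, yet a term beneath it describes root genes. Pruning the whole branch erases valid annotations. In both fields, a rule fitted to familiar examples discards an entire kind of true case without examining it.

**Worked case**

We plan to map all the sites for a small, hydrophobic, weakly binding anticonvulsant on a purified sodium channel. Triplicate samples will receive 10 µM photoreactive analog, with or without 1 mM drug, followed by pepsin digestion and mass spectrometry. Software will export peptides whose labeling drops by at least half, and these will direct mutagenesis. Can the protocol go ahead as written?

The export threshold serves as the acceptance standard, and pockets that compete poorly are the small cells or pruned branches. The map could omit them while suggesting that every site is readily protected.

A real site can remain labeled under a 100-fold excess. To see how that might happen, suppose dissociation constants of 1 µM for probe and 200 µM for drug. Simple competition leaves (1 + 10)/(1 + 10 + 5), or 69%, of the labeling, and the software rejects the site. Joint occupancy is another possibility, and neither explanation is established.

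Revise the protocol to export every confident adduct, and titrate at 3, 10, 30 and 100 µM. Protected sites labeled at low concentration form the first tier. Their reproducible but unprotected counterparts form an unresolved second tier, advanced by structural or functional evidence. Nonsaturating sites come last. Choose mutations by docking both ligands, allowing 5–11 Å, or one or two helical turns, between adduct and pocket.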